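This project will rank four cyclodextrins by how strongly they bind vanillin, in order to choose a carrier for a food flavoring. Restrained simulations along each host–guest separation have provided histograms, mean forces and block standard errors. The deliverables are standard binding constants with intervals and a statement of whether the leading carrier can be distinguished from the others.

We will infer two noise variances per host, one for histogram free energies and one for mean forces, jointly with the length scale and amplitude of a Gaussian process. Block errors will serve only for comparison, since they exclude model mismatch. Imposing them could collapse the length scale and create false wells. Because binding constants integrate exp(−F/kT), such wells could reorder the carriers.

Both variances will enter the diagonal of the joint value and derivative covariance, with window offsets marginalized. The sampling target will be the leave-one-out log score plus the log densities of broad normal priors on the four log parameters. Four dispersed No-U-Turn chains will each take 500 warmup steps and 1,000 draws. We will require R̂ below 1.01 and effective sample sizes above 200.

For each draw, we will generate a conditional profile and integrate it with the appropriate restraint and standard-state corrections.

Because validation of this approach is limited, we will look for multiple length scale modes and compare well-sampled regions with weighted histogram profiles. Intervals may still be too narrow, so close rankings will be reported as unresolved.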